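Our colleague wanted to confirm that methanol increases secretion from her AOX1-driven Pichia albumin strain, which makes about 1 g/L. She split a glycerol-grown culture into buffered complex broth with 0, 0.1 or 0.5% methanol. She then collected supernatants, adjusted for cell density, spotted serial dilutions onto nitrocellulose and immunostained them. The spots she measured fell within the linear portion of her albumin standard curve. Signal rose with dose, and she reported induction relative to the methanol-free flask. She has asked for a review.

Most people would first compare each induced sample with the uninduced one, and that is the right analysis here.

The comparison becomes unreliable when a strong secretor grows directly on a membrane over buffered complex agar. Protein collects beneath the patch for hours, and even the output without methanol may be enough to saturate an enzyme-amplified stain. Induced and uninduced patches can then look identical.

Her measurements came from diluted supernatants that read within the linear part of a standard curve. The stain was therefore not saturated, and differences in signal represent differences in albumin. Any secretion in the methanol-free flask is simply the baseline she meant to measure.

She should convert each reading to a concentration using the standards, multiply by the dilution factor and retain her adjustment for cell density. Dividing each induced value by the methanol-free value then gives fold induction. Her conclusion that methanol increases secretion in these cultures stands, and the experiment needs no redesign.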